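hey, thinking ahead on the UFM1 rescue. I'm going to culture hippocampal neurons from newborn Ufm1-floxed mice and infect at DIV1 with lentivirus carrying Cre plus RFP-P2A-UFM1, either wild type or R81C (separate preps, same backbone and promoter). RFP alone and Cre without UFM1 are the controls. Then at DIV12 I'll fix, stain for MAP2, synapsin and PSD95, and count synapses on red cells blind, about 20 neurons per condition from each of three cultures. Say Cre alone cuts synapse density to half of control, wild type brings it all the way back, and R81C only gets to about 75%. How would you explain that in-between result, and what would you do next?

An infected neuron loses its Ufm1 gene over the first few days, and its existing protein then declines as viral UFM1 accumulates. Much of its synapse formation therefore depends on the supplied version. Leftover endogenous protein could soften the phenotype, but the Cre-only neurons share that reserve and still lose half their synapses.

Separate preparations could supply different doses. However, a lower titer mainly produces fewer red cells, and each scored neuron expresses UFM1 from the same transcript as its RFP. Viral expression probably exceeds the endogenous requirement, so mutant supply would have to fall substantially to halve the rescue. That is unlikely if infection rates and red intensities are similar.

The likeliest explanation is that R81C is a partial loss-of-function allele, restoring about half the deficit. Residue 81 lies near the C-terminal glycine used for conjugation, so less efficient activation by UBA5 and transfer to targets is plausible. Overexpression may even mask part of the defect.

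Next, compare RFP intensity and blot for free UFM1 and its conjugates, particularly UFMylated RPL26, across matched viral doses. Fewer conjugates at equal UFM1 levels would support impaired conjugation, while less UFM1 at equal RFP would suggest instability. Miniature EPSC recordings would then test the functional consequence.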